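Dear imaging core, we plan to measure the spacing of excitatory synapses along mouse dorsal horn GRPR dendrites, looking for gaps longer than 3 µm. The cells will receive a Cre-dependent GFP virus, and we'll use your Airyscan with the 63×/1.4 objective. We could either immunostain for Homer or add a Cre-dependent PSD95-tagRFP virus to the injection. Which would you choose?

Users generally ask first about resolution, but gaps of that length are comfortably within this objective's reach.

Your measurement treats a lack of signal as a lack of synapses. That holds only if the label is sensitive on the cell type concerned, because each site it skips merges two intervals into one. With Homer on these dendrites, the spacing would be too wide, and you could report gaps that actually contain synapses.

GRPR neurons have many excitatory synapses at which Homer is hard to detect. This remains unexplained, as their Homer1 mRNA isn't low and synapses beside them stain strongly.

We'd therefore choose PSD95-tagRFP. Mix about 5 × 10⁹ genome copies with 2.6 × 10⁸ of the GFP vector per 300 nl, and perfuse some 18 days later. Overexpression could affect spacing, so keep a few fill-only mice for comparing spine density. Some cells take up just one vector, so measure intervals only along dendrites that express both.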